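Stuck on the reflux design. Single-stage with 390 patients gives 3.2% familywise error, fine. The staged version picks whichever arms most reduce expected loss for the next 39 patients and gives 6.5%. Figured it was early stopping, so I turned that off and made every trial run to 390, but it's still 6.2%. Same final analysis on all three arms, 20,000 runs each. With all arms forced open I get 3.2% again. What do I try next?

Try a larger first stage. Your checks point to arm selection: expected loss can close an arm for looking convincingly good or bad, and that probably freezes a chance high or low into the final analysis, even when the trial reaches 390.

With early stopping still off, keep all arms open for 78 patients, then 117, 156 and so on until error meets your limit. You may need a third or more of the total. Check power, and only then tune the stopping threshold.

To check the cause, tabulate the false positives by each arm's final size and response rate:

- If control is small and unusually poor, it was frozen on a bad run, flattering both treatments. Try keeping it open, with at least a third of each batch.
- If the winner is small and unusually good, it stopped recruiting on a lucky run. Require about 60 to 80 patients before an arm can pause, or make an apparent winner keep recruiting.
- If neither is small, the final threshold is probably too lenient for adaptive allocation and needs tightening.

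Compare the variants on the same simulated patients, saving the final counts so you can retune the success threshold without rerunning. Any remaining excess can be removed that way, but confirm it with fresh seeds across plausible control rates.

If your limit is 5%, you need not get back to 3.2%. Compare power and average sample size at matched error, with early stopping restored. If the advantage has gone, use futility-only dropping or keep the single-stage design.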